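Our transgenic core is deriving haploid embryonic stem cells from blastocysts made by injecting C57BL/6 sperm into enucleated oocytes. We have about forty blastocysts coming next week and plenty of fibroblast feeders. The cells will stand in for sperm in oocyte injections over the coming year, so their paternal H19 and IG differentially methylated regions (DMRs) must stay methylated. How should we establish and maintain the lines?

Most people would replace the MEK inhibitor of 2i with a Src inhibitor (a2i) and leave the cells in serum medium. Early passages look fine, but both DMRs gradually lose methylation. Keep a2i constant and withdraw the serum early.

1. Use feeders throughout, and give every medium 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin. Serum/LIF without inhibitors yields fewer lines.
2. Plate zona-free blastocysts in DMEM with 15% fetal bovine serum, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. Outgrowths started without serum fail to passage.
3. **After one or two passages, move permanently to serum-free 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX.** This step preserves the imprints. Serum is the likely cause of erosion, although the base and supplements change too.
4. Sort regularly for haploid cells, because the cultures drift toward diploidy.
5. Bisulfite-sequence both DMRs at early and late passages, since global methylation can conceal imprint loss. The evidence covers only a few mouse lines to about passage 60, so verify each of yours.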